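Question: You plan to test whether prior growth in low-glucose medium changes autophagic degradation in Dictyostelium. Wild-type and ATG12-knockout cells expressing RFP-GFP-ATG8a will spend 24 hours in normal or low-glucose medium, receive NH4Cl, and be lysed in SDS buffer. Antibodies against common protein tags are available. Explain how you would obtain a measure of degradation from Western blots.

Model answer: The process will be inferred from a product appearing in a particular form. Whenever reaching that form takes steps beyond the process itself, an active sample may appear inactive. Young brain organoids, for instance, possess the enzyme that makes the hormone T3, yet their medium can contain none that is detectable, possibly because the cells keep or destroy it.

Here, the conventional product is free GFP, and the added step is its release from RFP. If that doesn't occur, both media will give values near zero, and glucose could wrongly be judged irrelevant.

Reasoning alone can't say which fragment forms. It is known, however, that NH4Cl-treated Dictyostelium can yield intact RFP-GFP, about 54 kDa, as the autophagy-dependent product, without detectable 27 kDa GFP.

I would apply 100 mM NH4Cl twice for two hours each, keep untreated controls, and examine 20–100 kDa. Since growth conditions might alter the pattern, I would check in both media that the 54 kDa band contains GFP and RFP and falls in the knockout. I would then compare product / (product + 70 kDa reporter) using background-subtracted anti-GFP signals, including free GFP as product only if it is present and autophagy-dependent.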